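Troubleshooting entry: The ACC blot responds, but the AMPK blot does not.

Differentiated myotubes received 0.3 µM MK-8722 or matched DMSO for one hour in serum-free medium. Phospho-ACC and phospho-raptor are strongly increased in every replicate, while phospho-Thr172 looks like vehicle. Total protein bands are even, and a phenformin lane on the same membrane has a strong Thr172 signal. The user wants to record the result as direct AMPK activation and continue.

This pattern arises when an activator binds AMPK and makes the existing enzyme work faster. ACC and raptor gain phosphate without any need for more phosphorylation of AMPK itself.

Attributing the response to binding becomes difficult when MK-8722 reaches a few micromolar. AMP sensing then starts to contribute, and around 10 µM the compound can depress mitochondrial respiration. The typical warning is a Thr172 band that keeps strengthening with little further gain in phospho-ACC. Such experiments need repeating with less drug.

These cells received 0.3 µM, well inside the range where a short treatment is expected to signal without detectable respiratory harm. Strong substrate bands with unchanged Thr172 fit that expectation, and the phenformin lane shows that the antibody can detect a rise.

Accept the result as direct activation. Divide each phospho-signal by its corresponding total protein signal, compare with DMSO across biological replicates, and report the concentration, medium and exposure time. Continue with the same treatment conditions. Nothing on this membrane needs fixing, and there is no reason to add more compound to make Thr172 move.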